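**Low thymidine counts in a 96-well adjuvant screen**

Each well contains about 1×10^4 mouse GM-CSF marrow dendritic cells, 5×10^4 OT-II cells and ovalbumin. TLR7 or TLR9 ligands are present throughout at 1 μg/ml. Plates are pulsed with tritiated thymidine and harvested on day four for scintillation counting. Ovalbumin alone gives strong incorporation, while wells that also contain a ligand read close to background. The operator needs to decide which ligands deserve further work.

**Likely cause.** The ligands induce both nitric oxide and prostaglandin E2 (PGE2), which arrest and can kill T cells. A nitric oxide synthase inhibitor alone barely helps, and a cyclooxygenase inhibitor helps only modestly. Substantial rescue takes the two together. Extra IL-2 will not restore the counts.

**Remedy.**

1. Replate vehicle and each ligand with and without 25 μg/ml ovalbumin.
2. From the start, give every condition four treatments: solvent, 40 μM L-NMMA, 10 μM indomethacin, and the combination.
3. Include a drug-free series with 0.1 μM cognate peptide, which can separate ligands that all extinguish the protein response.
4. Prepare a nonradioactive twin plate for day-four CFSE dilution, live counts and CD4 death, since thymidine cannot distinguish arrest from loss. Read the antigen-free wells too, because TLR7 stimulation can kill there.
5. Sample its supernatants on days three to four. Measure nitrite by Griess assay, and PGE2 and IFN-γ by ELISA. If rescue is partial, titrate the drugs against the remaining nitrite and PGE2.
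6. Divide ligand-plus-antigen counts by antigen-only counts under the same treatment, because the drugs also raise that control.

**Reading the result.** Report the combination as stimulation with suppression relieved. Separately report drug-free counts, mediators and death as suppression. The ligand with the highest rescued counts can still be the poorer adjuvant, and low suppression with low mediators may be the better sign. This is a thinly supported correlation.

**Verification.** Drug effects vary with time and precursor number, so culture 5×10^3 T cells with 1×10^5 dendritic cells for two weeks, refreshing the medium. Add congenic reference cells at harvest and calculate T cells as (target events ÷ reference events) × reference cells added. Confirm the order in immunised mice around day eleven, as day four may show no difference. Keep the drugs as assay tools, and validate other dendritic cells, human cells or washout designs separately.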